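Dear colleague,

Biological functions share parts, so disabling one often disables its neighbour.

Strip the aromatic residues from the flexible regions of the protein TDP43, and it neither condenses nor splices RNA properly. Condensation seems essential, until you learn that two of those residues help splicing in a separate way.

Likewise, Clostridioides difficile spores deprived of all calcium won't germinate, apparently for want of a signal. Probably they have also lost a trace helper, needed in far smaller amounts than signalling requires. Now to your proposal.

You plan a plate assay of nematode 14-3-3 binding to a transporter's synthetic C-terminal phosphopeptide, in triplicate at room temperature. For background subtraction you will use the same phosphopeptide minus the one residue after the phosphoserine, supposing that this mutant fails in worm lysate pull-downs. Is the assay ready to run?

Your blank rests on one deletion having one effect. Like the aromatics and calcium, that residue may work twice, assisting both phosphorylation and binding. Synthesis would repair the first defect, so you might subtract real binding and distort your curve.

Change the blank to unphosphorylated peptide. In a channel tail, this deletion impairs phosphorylation but costs the phosphopeptide merely 3- to 23-fold in affinity, leaving it stronger than a functional cousin. I can only suspect the same in worms. Titrate your mutant as a sample, initially expecting 3 to 25 times the parent's Kd, and check its phosphorylation in worms separately on phosphate-affinity gels.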